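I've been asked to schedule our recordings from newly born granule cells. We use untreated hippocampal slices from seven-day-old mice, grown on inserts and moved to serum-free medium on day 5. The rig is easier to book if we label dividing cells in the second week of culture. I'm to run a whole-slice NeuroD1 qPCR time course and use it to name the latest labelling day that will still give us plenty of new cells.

That schedule would rest on the wrong curve. NeuroD1 mRNA holds roughly level in these slices even as granule cell production falls by about nine-tenths within a week, so I'd be approving a late date with few cells to record. Why it holds level isn't settled. I need doublecortin (DCX) mRNA, normalized to S12 and compared with freshly cut day 0 slices, since much of the fall comes by day 3. DCX understates the loss, so it can't predict my yield. I'll plan on early labelling and count newborn cells before accepting a later date.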